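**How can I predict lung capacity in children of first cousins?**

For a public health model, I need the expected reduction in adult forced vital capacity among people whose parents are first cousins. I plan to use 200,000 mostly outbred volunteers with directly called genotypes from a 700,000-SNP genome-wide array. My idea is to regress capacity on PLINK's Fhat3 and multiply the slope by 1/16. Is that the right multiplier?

**Best answer**

The multiplier is right, but change the slope you feed it. On human array calls, Fhat3 (F_UNI) gives a shallower slope than F_ROH, the proportion of the genome in homozygous runs longer than 1.5 Mb:

β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI).

Fhat3 includes scattered homozygosity at common SNPs, which widens its spread while saying little about the trait. This matters most in outbred samples such as yours. If its variance were double, your predicted reduction would be roughly halved.

Call runs with PLINK's `--homozyg`, setting `--homozyg-kb 1500`, on unpruned autosomal genotypes. Divide each volunteer's total kilobases by 3,000,000, then regress capacity on that fraction, age, sex and at least ten principal components.

Not every lab gets the same result, so fit the two measures singly and then together on height. Look for a slope ratio near the variance ratio and little extra from Fhat3. Show both slopes if that check fails or is inconclusive.

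F_ROH can also pick up social correlates of cousin marriage, so assess confounding by adjusting for education and religiosity. Barring a clear contradiction in your check, put β_ROH/16 into your model.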